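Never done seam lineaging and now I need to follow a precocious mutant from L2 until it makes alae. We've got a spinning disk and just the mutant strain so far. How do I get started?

Start by crossing in a seam marker, and learn the cells by DIC while the cross runs. For nuclei I'd try gaIs233 (elt-5::his-24::mCherry, strain SD1434). The usual choice, wIs51 (scm::GFP, strain JR667 from the CGC), can nearly erase precocious alae in lin-42 nulls, though it may be fine in your mutant. Ideally add ajm-1::GFP to show junctions and fusion.

Whichever markers you use, first score 20 to 30 marked and unmarked mutants each for absent, partial or complete alae. If the phenotype shifts, change markers or lineage by DIC alone. Use the marked wild type as your lineage control.

I'd first do a staged time course, then follow individuals through the interval that looks abnormal. At 20°C, wild-type molts fall roughly 16, 25, 34 and 45 hours after feeding arrested L1s. V1 to V4 and V6 divide symmetrically and then asymmetrically in early L2, helping take the seam from 10 to 16 cells per side. They divide again in early L3 and L4, then fuse and make alae at the final molt. Your mutant may skip a division and make alae one or even two molts early.

For the lineaging itself:

- Start with three to five late L1s on separate seeded plates, because the first L2 division comes right around the molt.
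- Mount each on a 3 to 5% agarose pad in about 2 µl of M9 with a little OP50. Avoid azide and prolonged levamisole, since larvae must feed to develop.
- Use 60x, low laser power, 50 to 100 ms exposures and 1 µm steps through the nearer seam.
- Look every 15 to 20 minutes around divisions and every hour or two otherwise, returning worms to plates for long gaps.
- Sketch the nuclei each time and record the side, since worms flip. Stage by molts and gonad size, and check alae by DIC at 100x after each molt.

Allow about 20 hours to reach the L3 molt, or use staggered cohorts for overlapping windows. For unbroken lineages from many animals, hydrogel microchambers with food are worth the setup.

Keep unimaged siblings alongside. If your imaged worms lag behind them, cut the light and time on the pad.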